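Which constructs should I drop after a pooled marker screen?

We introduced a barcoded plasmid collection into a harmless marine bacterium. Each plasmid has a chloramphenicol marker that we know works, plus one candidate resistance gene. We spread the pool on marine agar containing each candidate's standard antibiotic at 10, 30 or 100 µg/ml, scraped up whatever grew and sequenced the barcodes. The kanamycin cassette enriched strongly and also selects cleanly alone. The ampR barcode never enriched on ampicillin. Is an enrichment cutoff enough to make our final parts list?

Keep the kanamycin cassette, which needs no further screening, but leave ampR undecided. Barcode enrichment measures an advantage under the conditions you supplied. However deeply you sequence cells from ampicillin agar, you cannot learn whether ampR protects against carbenicillin or works in broth, and either can be true when ampicillin plates show nothing.

Your doses are also far apart. If everything grows at one and nothing grows at the next, a selective range between them leaves no trace in the counts. In addition, β-lactamase can shelter neighbouring cells, so do the follow-up with pure strains.

1. Recover the ampR construct, give it a strong promoter if it lacks one, and maintain it with chloramphenicol. Use the backbone without ampR as the control.
2. Above all, widen the drug panel to include carbenicillin as well as ampicillin. For other unsuccessful candidates, list the analogues they should counter.
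3. Prepare an independent series for each drug at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, and divide each plate between candidate and control.
4. Take the lowest dose that abolishes control growth as the floor, and the highest allowing candidate growth as the ceiling. When both vanish at the same dose, split the interval beneath it.
5. Do the same in marine broth, choosing liquid conditions independently of plate conditions.
6. Validate any window with a fresh transformation, a no-DNA plate and a plasmid check on the colonies, because thick patches can look more resistant than single cells are.
7. Index the parts list by gene, drug and medium, distinguishing "failed" from "not tested."

If ampR fails everywhere, another gene against those drugs may still succeed. Evidence on how often a change of analogue rescues a marker is thin, so treat carbenicillin as something to measure in your host.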